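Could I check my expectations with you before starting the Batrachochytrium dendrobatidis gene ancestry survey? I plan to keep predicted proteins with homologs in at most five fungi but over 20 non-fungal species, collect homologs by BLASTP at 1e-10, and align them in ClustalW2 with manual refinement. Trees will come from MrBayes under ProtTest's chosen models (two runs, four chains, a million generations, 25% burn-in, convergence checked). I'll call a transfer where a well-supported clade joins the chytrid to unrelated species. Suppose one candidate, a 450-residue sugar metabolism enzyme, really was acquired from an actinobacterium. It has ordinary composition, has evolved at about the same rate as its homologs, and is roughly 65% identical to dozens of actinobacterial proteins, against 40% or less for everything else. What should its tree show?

I'll follow the enzyme from its donor to the tree. After transfer, it accumulates substitutions in the chytrid lineage but keeps many of the changes it shares with its actinobacterial relatives. The first place I could lose it is the filter, since distant fungal homologs at 35 to 40% identity would easily pass 1e-10 and count towards the limit of five. That could cost the survey some real transfers, but this protein is already a candidate, so it has cleared that step.

Next, BLASTP will readily collect the dozens of actinobacterial matches, along with the more distant homologs that provide an outgroup. At 65% identity over 450 residues, ClustalW2 should align the close relatives with little ambiguity. Manual refinement may leave behind ragged ends and variable loops, but I'd expect several hundred sound columns to reach MrBayes.

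There I ask whether the method itself could put the sequence in the wrong group. Trees become sensitive to method mainly when the signal is weak, when long branches attract each other, or when unrelated sequences share a compositional bias. Here the rate and composition are ordinary, and the identity gap of at least 25 points amounts to roughly 110 more matching residues. An artefact would have to overwhelm that signal with none of its usual causes present. I'd expect likelihood or distance methods to recover the same broad grouping, differing only in the finer branches.

So I expect the tree to place the B. dendrobatidis protein with the actinobacterial sequences, on a branch of unremarkable length, with a posterior probability at or near 1 for that clade and with any vertically inherited eukaryotic homologs outside it. It should nest among the actinobacteria if your sampling brackets the donor lineage, or sit as their sister otherwise. Your rule should correctly call the transfer, although the donor genus may remain unresolved.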